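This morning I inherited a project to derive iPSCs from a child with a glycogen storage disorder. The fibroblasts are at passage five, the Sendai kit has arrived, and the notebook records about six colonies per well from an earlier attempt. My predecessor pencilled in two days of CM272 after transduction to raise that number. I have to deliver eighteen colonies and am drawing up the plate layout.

Ordinarily I would try the enhancer and seed extra wells, but that only covers a partial loss. Here every well could be empty. CM272 turns on interferon response genes, probably suppressing the replicating Sendai RNA, and it cannot reprogram cells without the factors.

I will seed three drug-free wells plus two spares. If I need the enhancer later, I will move to episomal plasmids and dose after transfection. The evidence is limited, so leftover cells can go into a small side test of vector RNA and viability, with and without drug.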